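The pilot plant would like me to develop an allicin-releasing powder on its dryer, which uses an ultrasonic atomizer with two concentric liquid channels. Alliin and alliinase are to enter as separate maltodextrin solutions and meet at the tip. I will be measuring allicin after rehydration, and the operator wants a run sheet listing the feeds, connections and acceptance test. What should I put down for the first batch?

The obvious connection is enzyme in the centre, away from the hot air. I have good reason to resist it. With a three-fluid nozzle, maltodextrin and equal flows, that layout gives over a fifth less allicin than the reverse. The powder lacks usable alliin, and fresh enzyme doesn't bring the yield back. Meanwhile, alliinase needs little protection during mild drying in this carrier.

That advantage isn't established for an ultrasonic atomizer or this dryer, so I'll take enzyme outside as my starting point and assay the product.

1. I'll prepare 1 kg of 3% w/w maltodextrin, containing 30 g of carrier, and split it in half.

2. One half gets 600 mg of alliin, which is 2% of the total carrier. The other gets 60 mg of alliinase. I won't skimp on that 1:10 ratio, since 1:100 halves the yield in the three-fluid process.

3. I'll connect alliin to the central channel and alliinase to the surrounding one. This is the line to underline for the operator.

4. I'll stay as close as the equipment permits to 2.5 mL/min per feed and a 120 °C inlet, keeping the flows equal and the outlet at or under 50 °C.

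5. The powder goes promptly into dry, sealed jars, so that humidity damage doesn't confuse the assay.

6. I'll dissolve a portion nominally containing 5 mg of alliin, wait an hour and measure allicin. At 0.46 mg per mg, the target is 2.3 mg.

7. If it reads low, I'll add fresh alliinase and measure again. A rise means unconverted alliin remained, so I would look at the enzyme dose or damage in this atomizer. No rise points to missing usable alliin, and extra enzyme would be wasted.

The first batch goes on the sheet with substrate inside and enzyme outside.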